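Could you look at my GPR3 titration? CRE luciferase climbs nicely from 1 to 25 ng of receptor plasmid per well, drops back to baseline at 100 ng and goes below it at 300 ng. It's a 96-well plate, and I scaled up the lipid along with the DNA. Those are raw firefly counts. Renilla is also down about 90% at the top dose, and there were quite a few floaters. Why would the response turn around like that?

You're almost certainly killing the cells at the top doses. A 90% fall in Renilla plus floaters means there are few healthy cells left to make either luciferase, which is why raw firefly ends up below baseline. The rise from 1 to 25 ng is what you'd expect from GPR3, which is strongly constitutively active through Gs.

The likeliest culprit is the transfection load. A 96-well usually takes about 100 ng of total DNA, so 300 ng plus reporters, with lipid scaled to match, is well over. Receptor overexpression may contribute too, through membrane protein stress or sustained cAMP. A large amount of a strong promoter can also suppress both reporters by competition, though that wouldn't explain the floaters.

Repeat with 0, 0.3, 1, 3, 10, 25 and 50 ng of receptor, about 45 ng of CRE reporter and 5 ng of Renilla, topping every well up to 100 ng with empty vector. Keep the lipid fixed, typically 0.2 to 0.3 µL per well depending on the reagent, transfect at 70 to 80% confluence and read at 24 hours.

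To separate the causes, add wells with 300 ng of empty vector and the original high lipid dose, and check viability on a duplicate plate. If those cells die too, the transfection is responsible. If they stay healthy, it's the receptor expression, and an unrelated, quiet GPCR at the same dose will show whether that is specific to GPR3. Should toxicity persist at doses you need, change the medium after four to six hours or move to a weaker or inducible promoter.

Don't try to rescue the top points by dividing by Renilla, as ratios from dying wells can look convincingly like activation. Plot both raw channels and use only the range where Renilla holds steady. For later experiments, around 5 to 10 ng should leave you room to see changes in either direction.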